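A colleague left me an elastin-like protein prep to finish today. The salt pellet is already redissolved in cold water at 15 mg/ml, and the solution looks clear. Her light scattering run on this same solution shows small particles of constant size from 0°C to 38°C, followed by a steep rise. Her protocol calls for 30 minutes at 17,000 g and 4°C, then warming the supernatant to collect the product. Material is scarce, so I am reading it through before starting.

Could half an hour in the centrifuge cost me much product? That happens with hydrophobic constructs that begin aggregating at about the temperature of the cold spin. Most of such a protein stays in the supernatant, but the pellet takes a growing share as the run lengthens, so a spin of a couple of minutes is preferable. A clear tube would not rule this out, because early aggregates can be invisible.

Her scan does rule it out. Nothing starts until 38°C, more than thirty degrees above the spin, and she measured it in the solvent and at the concentration I will be using. Even a rotor that warms by several degrees leaves ample room. Shortening the run would save very little protein and might leave more debris behind.

I will follow her protocol as written. I will chill the rotor, spin for the full 30 minutes, transfer the supernatant, and warm it past its transition for collection. The redissolved product gets the usual purity gel.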